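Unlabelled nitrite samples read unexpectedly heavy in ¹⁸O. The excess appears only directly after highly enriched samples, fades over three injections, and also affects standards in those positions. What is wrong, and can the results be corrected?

This is almost certainly carryover from the enriched samples, and it can usually be corrected if it is reproducible. The likely sources are, in order:

1. N₂O may be lingering in the traps or column, assuming you convert nitrite to N₂O. Lengthen the purge, trap warming and backflush, and bake out the column.
2. The autosampler needle or transfer line may hold residue. Clean or replace it and flush for longer.
3. Shared syringes may transfer label during preparation, if you prepare in run order. Use separate ones for enriched samples.

To distinguish these, run an enriched sample followed by four separately prepared standards. A tail implicates the instrument, while no tail points to preparation.

The same sequence gives you the correction. At each position, divide the standard's excess by the difference between the enriched sample and the standard's true value. For each affected sample, subtract that fraction of the difference between the enriched sample and its own reading, summing contributions if several enriched samples preceded it. Use ¹⁸O atom fractions, match peak sizes, and verify on independent standards. Redo any calibration that included affected standards.

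Rerun samples if the fractions vary or the correction's uncertainty exceeds the precision you need. In future, run unlabelled samples first, and put four throwaway standards after enriched ones.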